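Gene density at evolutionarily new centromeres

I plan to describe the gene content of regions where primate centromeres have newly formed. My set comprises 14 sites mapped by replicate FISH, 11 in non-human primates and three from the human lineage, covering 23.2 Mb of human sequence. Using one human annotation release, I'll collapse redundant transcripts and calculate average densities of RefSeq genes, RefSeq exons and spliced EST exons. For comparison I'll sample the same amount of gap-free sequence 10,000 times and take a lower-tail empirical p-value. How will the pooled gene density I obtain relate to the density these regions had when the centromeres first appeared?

The pooled density should be a reasonable approximation of the density when the centromeres appeared.

Gene content changes slowly over primate timescales, and for 11 of the 14 sites you are reading human sequence that did not acquire the new centromere, so its arrival cannot have altered what you count. The three human-lineage sites deserve a thought, because satellite and duplicated DNA accumulating around a centromere could dilute their genes. To distort the pool greatly, though, they would need to supply much of its length and to have changed substantially. If the intervals are broadly similar in size, they contribute roughly 5 of the 23.2 Mb. Even losing every gene would then lower the pooled density by only about a fifth. The real effect should be smaller, since centromeric repeats mostly push flanking genes apart without removing them.

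That could shade a marginal result, but it could not produce a marked depletion such as a halving. Giving the 11-site figure alongside the total will show readers how much those three contribute.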